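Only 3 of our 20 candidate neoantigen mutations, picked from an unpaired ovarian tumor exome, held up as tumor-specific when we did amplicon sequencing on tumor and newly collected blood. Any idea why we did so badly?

Most likely, many of your candidates were inherited variants. Everyone carries a few hundred rare protein-altering variants that can survive population filtering, while a typical high-grade serous ovarian tumor has only around 50 somatic ones. Three out of 20 is therefore unsurprising without a normal. Favoring high allele fractions can make it worse, and widespread loss of heterozygosity in ovarian cancer pushes germline variants away from the telltale 50%.

Your amplicon data can settle this. Failures present in blood at roughly 50% or 100% are germline. Those absent from both samples were probably exome artifacts, the next likeliest cause, so inspect the original reads in IGV for poor mapping, strand bias and, if the tissue was FFPE, low-level C-to-T changes. If a call looks convincing but you validated on a different tumor piece, retest the original DNA, since purity or subclonality could explain its absence. A variant at a few percent in both samples suggests assay noise or clonal hematopoiesis, particularly after chemotherapy. An unrelated control DNA will help separate those.

I'd now sequence an exome from the blood you've collected, using the same capture kit at about 50 to 100x. Recall the existing tumor data as a pair with Mutect2 or Strelka2, adding orientation bias filtering for FFPE. Start with passing calls that have at least five supporting tumor reads, a 5% allele fraction and 20x normal coverage with essentially no variant reads. Then rank by clonality, mutant allele expression if you have RNA, and predicted HLA binding. Type HLA from the blood and check for allele loss in the tumor, since a lost allele can't present anything.

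If another exome is out of reach, refilter against current gnomAD exomes and genomes plus any ancestry-matched panel, since an older or single database can lack even common alleles. Then rerank with PureCN and screen a larger set against blood by amplicon sequencing before ordering peptides. Either way, your three confirmed mutations remain candidates and make useful positive controls.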